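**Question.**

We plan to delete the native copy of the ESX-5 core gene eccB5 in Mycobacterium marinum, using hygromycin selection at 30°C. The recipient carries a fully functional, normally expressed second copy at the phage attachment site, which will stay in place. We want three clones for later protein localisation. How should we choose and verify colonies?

**Best answer.** Recovering colonies after deleting an essential gene sounds like a recipe for selecting escapers. Something similar probably happens in T cells carrying an HIV reporter, where cells with silent copies outgrow those paying for expression. In true ESX-5 nulls, selection favours leaky outer membranes, even with the lipid PDIM present, which is why those mutants and their complemented strains need ampicillin testing against the parent.

But that enrichment requires a handicap to escape from. Your second copy works before, during and after the deletion, so the cells never lack ESX-5, and the deletion gives leaky variants no advantage.

Proceed normally. Pick well-separated colonies and restreak them. Confirm the deletion with primers outside the homology arms, so that the second copy cannot confuse the result, then sequence the junctions and freeze three correct clones.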